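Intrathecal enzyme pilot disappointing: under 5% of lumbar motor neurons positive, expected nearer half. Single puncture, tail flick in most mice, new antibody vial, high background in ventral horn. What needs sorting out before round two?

Sort out the staining first, because that background could be hiding positive neurons.

1. Titrate the new antibody on spare pilot sections, alongside the old vial if available, with known positive, vehicle and no-primary controls. Background without primary means autofluorescence or detection reagents, so try far-red detection or, for a mouse primary, mouse-on-mouse blocking.
2. Check delivery, since a tail flick doesn't prove the dose stayed intrathecal. Practise with dye, giving 5 to 10 µL slowly at L5/L6 and holding the needle for 30 seconds. Use a catheter if success stays patchy.
3. If you collected within a day, pilot 48 and 96 hours too, especially if signal hugs vessels. Enzyme may take days to accumulate in neurons, though timing for yours is uncertain.
4. Assay the stock and any frozen cord for activity. If stock, staining and timing are sound but signal stops at the meninges, try higher or repeated doses.

Recount blind with a ChAT co-stain before committing more mice.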